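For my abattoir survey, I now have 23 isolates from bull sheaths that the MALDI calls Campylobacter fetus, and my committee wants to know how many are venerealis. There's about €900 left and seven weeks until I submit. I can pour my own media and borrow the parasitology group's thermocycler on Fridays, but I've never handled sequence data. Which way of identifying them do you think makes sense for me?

I'd use conventional PCR with published primers for ISCfe1 (venerealis) and nahE (confirming C. fetus), backed by glycine plates. You only need to read gels, and it should cost roughly €300 to €500.

Order primers and request genetically typed controls of both subspecies, including biovar intermedius, today. Freeze stocks and prepare boiled lysates, then allow one Friday for controls, one for all 23 and one for repeats.

Between runs, spot McFarland 1 suspensions onto blood agar with, say, 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, and incubate microaerobically at 37°C for three to five days. Venerealis can grow at the usual 1%, so require growth above 1.1% for presumptive subsp. fetus. That cutoff isn't firmly established, so check it with your controls.

Report ISCfe1 positives as your venerealis count, listing any glycine disagreements. Skip sequencing on this deadline, and if PCR isn't working by week four, pay a reference lab to run it.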